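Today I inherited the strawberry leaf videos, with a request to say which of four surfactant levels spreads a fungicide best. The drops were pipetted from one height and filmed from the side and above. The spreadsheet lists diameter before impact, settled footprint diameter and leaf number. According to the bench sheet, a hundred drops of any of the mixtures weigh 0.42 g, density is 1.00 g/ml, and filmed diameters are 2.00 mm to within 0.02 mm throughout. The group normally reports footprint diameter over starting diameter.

First I need to compare the filmed diameter with the amount of liquid, because that decides whether I can trust the group's ratio. Pipetted surfactant drops sometimes hold air, particularly in stronger mixtures. They then look too big and score too low, and I would have to rank by area and take any reference diameter from the volume.

The weighing gives 4.2 mg per drop, which is 4.2 µl. A sphere of that volume has a diameter of (6 × 4.2/π)^(1/3), or 2.00 mm. That matches the camera at every surfactant level. A drop that was one-quarter air would measure about 2.20 mm, far outside the recorded range. So air is not inflating these diameters, and I will use the usual spreading factor.

My plan for the rest is as follows.

1. I will confirm that all footprints were read at the same time after landing, once they had stopped moving.
2. I will note any drops that split or ran off the leaf and count them separately, since they have no single footprint diameter.
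3. For each remaining row, I will calculate β = D/D₀ from the footprint diameter and that drop's filmed diameter.
4. I will average within each leaf and then across leaves for each mixture, because drops sharing a leaf are not independent replicates.
5. I will plot mean β against concentration with confidence intervals and rank the four mixtures.
6. I will list the change from each level to the next, in case the benefit flattens out before the highest one.

My report needs just one sentence saying that weighed and imaged sizes agree. I will describe the winner as the best spreader on strawberry leaves at this drop size and height, since these videos do not measure disease control or performance through a sprayer.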